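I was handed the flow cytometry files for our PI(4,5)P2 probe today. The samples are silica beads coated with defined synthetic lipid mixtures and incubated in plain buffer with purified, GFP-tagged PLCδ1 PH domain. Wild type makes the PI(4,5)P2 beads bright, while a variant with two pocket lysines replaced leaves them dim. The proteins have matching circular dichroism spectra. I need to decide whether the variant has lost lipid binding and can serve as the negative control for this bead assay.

The usual approach is to mutate basic pocket residues together and read lost membrane signal as lost lipid binding. Its flaw is that those residues may also support association with a protein on the membrane. TKS5 is the example I remember. Its R42A mutant has no detectable phosphoinositide binding, but still associates with MT1-MMP and mostly reaches endosomes. Its R93A mutant still binds lipid fairly well, but fails at both of those things. The double mutant thus exaggerates the role of lipid, and it takes single mutants with partner assays to see that.

Could a partner be holding my probe on these beads? The coating is synthetic lipid, the buffer is plain, and the probe is the only protein in the tube. There is nothing to co-immunoprecipitate, so I can use the normal comparison.

First I will gate single beads by scatter, applying one gate to every file so that clumps do not inflate the signal. I will confirm that both proteins were used at the same concentration, with equal bead numbers and unchanged detector settings.

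Then I will take the median GFP fluorescence of each sample. For each protein, specific binding is the median on PI(4,5)P2 beads minus the median on matched beads without that lipid. Dividing the variant's specific signal by the wild type's gives the fraction of signal retained.

I will check that fraction across our working concentrations and on independently coated batches, running any samples that are missing. Weak binding could emerge at the top of the range. The matching spectra already make gross unfolding unlikely.

If the variant stays near background throughout, I will record that the paired substitutions impair PI(4,5)P2 binding and adopt it as our negative control for the beads.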